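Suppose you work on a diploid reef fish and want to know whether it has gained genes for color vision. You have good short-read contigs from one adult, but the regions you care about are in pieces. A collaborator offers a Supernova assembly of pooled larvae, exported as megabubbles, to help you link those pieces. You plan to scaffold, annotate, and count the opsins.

You might discover opsins that are merely alleles. Scaffolding can import both haplotypes from that guide, so expect many or most complete BUSCOs to appear duplicated, however good your contigs were.

Sequence one fish instead, choose pseudohap2, and keep one pseudo-haplotype as your guide. Is it now nonredundant? You have to find out, because allelic copies can linger. Count duplicated BUSCOs, search for regions with half the normal depth, and compare assembly length with that fish's k-mer estimate. If alleles remain, use Purge Haplotigs and repeat those checks before scaffolding.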